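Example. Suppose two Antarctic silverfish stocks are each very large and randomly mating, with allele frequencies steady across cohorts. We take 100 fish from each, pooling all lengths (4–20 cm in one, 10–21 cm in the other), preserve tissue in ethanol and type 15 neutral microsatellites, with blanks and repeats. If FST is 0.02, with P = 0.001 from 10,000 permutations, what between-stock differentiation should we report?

Let's imagine that 0.02 turned out to be wrong despite clean blanks and matching repeats, and work backwards. Those controls check contamination and genotyping consistency, but cannot see which fish we pooled. One collection includes fish of 4–10 cm that the other lacks, so we have sampled different cohorts. If a few parents had produced those young fish, their unusual allele frequencies could look like a difference between stocks, and the permutation test would not distinguish the two.

How large would that effect need to be? The small fish are only part of one sample, so they would have to differ from their own elders by well over 0.02 to generate the whole signal. Here the stocks are very large and randomly mating, and allele frequencies are steady across cohorts. Young and old fish therefore sample the same gene pool, leaving only ordinary sampling noise, which a standard estimator such as Weir and Cockerham's corrects for. That route to failure is closed.

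We should report FST = 0.02, P = 0.001, as modest but statistically clear differentiation between the stocks, with about 2% of allelic variance lying between them. Pooling the lengths is justified.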